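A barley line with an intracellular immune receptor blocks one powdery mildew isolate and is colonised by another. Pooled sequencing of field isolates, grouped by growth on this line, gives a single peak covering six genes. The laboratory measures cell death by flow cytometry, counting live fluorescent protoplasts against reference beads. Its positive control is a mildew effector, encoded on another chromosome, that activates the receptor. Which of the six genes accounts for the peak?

Start from what produces a peak. Allele frequencies must differ between the pools, so a gene shared unchanged by all isolates gives no signal, however essential it is to recognition.

Now suppose an isolate is blocked when it supplies a recognised effector and nothing suppresses the response. The pools could differ in the effector, or they could share it and differ in a suppressor. Both cases give one clean peak. In the second, pairing candidates with the receptor yields only living cells, because there is no response to suppress. The first screen must therefore also supply the effector.

1. Check the control effector's sequence and expression in colonising isolates. An intact, expressed copy suggests suppression.
2. Clone it, along with both alleles of every candidate differing in protein or expression, omitting signal peptides.
3. Confirm that receptor plus effector kills barley protoplasts. Lower the receptor dose if it kills alone.
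4. From one preparation, count live fluorescent cells with receptor alone (B), receptor plus effector (D), receptor plus each allele, and receptor plus effector plus each allele (S). Fix the effector dose, balance DNA with a neutral construct, and include matching receptor-free samples to reveal toxicity or altered fluorescence.

The effector removes B − D cells. If an allele saves a fraction f of those, then S = D + f(B − D), which rearranges to

f = (S − D)/(B − D).

Compare f between alleles within each preparation. A suppressor explains the peak if the colonising allele rescues, even partly, the other allele does not, and neither shifts the baseline. Ordinary recognition instead predicts receptor-dependent death from the blocked isolate's allele without added effector.

Finally, check that the tested alleles predict growth in individual isolates. The inference does not extend to variants you have not assayed.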